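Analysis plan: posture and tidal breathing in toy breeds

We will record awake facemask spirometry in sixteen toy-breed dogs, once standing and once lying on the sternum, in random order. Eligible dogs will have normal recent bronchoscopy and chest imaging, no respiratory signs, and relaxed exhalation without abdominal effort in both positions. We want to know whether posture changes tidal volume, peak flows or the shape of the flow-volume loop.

The analysis will use conventional flow-volume measurements. Loop shape is misleading in small dogs with severe bronchomalacia and expiratory effort, which empty rapidly and then spend most of expiration at a flow too low to show well against volume. That pattern may come from abdominal effort acting on flow-limited airways, or from active expiration in respiratory disease generally. Our dogs have normal airways and exhale without effort in either position, so neither route applies.

Each dog will have several minutes to become accustomed to the room and a well-fitting mask. With the head held neutral, we will collect 5–10 consistent breaths per posture through a calibrated pneumotachograph of suitable size, excluding breaths disturbed by movement or sniffing.

For each dog and posture, we will average tidal volume, peak inspiratory flow, peak expiratory flow, the ratio of the peaks and expiratory concavity. We will then subtract the lying value from the standing value and report the mean paired difference for each measure, with its 95% confidence interval and representative loops.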